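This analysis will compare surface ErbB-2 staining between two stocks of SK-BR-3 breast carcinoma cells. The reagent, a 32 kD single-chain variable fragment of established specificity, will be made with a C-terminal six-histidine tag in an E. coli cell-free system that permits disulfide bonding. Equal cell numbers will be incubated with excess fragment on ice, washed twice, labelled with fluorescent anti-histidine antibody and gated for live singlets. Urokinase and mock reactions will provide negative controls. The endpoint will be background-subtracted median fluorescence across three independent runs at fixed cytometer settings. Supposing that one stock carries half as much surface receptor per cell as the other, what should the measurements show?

With the fragment in excess, the amount bound to each cell should scale with the number of accessible receptors. Incubation on ice suppresses internalisation, and gating for live singlets removes sticky dead cells and doublets. At fixed settings within the detector's linear range, fluorescence above background will therefore track surface ErbB-2 per cell.

Could the histidine tag weaken binding enough to distort the comparison? It is only six residues long, and the C-terminus lies at the opposite end of the variable domain from the antigen-binding loops, so obstruction is unlikely. Both stocks also receive the same reagent. Any modest loss of affinity would lower occupancy, or increase loss during washing, by about the same fraction in each, leaving their ratio intact. The tag would have to impair binding so badly that staining approached background, which is a remote prospect on SK-BR-3 cells, with roughly a million or more receptors each.

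The urokinase and mock reactions should give low, similar signals, representing autofluorescence and nonspecific staining by the reaction mixture and detection antibody. Each stock's own control median will be subtracted from its stained median. The ratio between stocks will then be calculated within each run, since absolute brightness may vary between days, and summarised across the three runs. On a logarithmic axis, a twofold difference is a shift of only 0.3 decades, so the histograms may overlap even though their medians separate reproducibly.

Both stocks should stain well above the controls, and the stock with half as much surface receptor should show about half the background-subtracted median fluorescence of the other.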